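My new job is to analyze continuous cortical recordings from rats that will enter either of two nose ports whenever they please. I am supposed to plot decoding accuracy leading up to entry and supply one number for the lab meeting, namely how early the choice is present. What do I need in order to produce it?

The activity runs on continuously, the rat eventually acts, and only then can I define a trial. So my epochs would be picked using the future. I know that a slow random walk, cut up this way, gives early decoding even when it cannot forecast the outcome. I don't know how much of that to expect from cortex, where a buildup could be real, and the plot alone won't tell me.

I need windows chosen by the clock. I'll end one every half second, use only preceding samples, and tag it with the next port entered. I'll hold out whole blocks and compare accuracy with always guessing the rat's favorite port from training. The thing I must resist is discarding windows far from entry, or scoring by distance to entry, since either puts the future back in.

I'll show that result next to the requested plot. If the clock-based decoder beats the guess, I'll say the activity predicts the choice. If only the entry-aligned one works, I'll present classification and decline to give a decision time.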